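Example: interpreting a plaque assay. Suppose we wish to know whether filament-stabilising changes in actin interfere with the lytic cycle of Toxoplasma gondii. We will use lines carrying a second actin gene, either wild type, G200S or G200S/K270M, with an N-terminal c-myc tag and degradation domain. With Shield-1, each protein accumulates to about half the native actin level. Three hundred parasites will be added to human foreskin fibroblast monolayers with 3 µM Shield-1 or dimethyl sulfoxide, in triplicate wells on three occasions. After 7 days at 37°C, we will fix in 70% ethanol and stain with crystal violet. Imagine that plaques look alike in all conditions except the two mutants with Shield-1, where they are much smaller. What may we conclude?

Crystal violet stains the surviving fibroblasts, so a plaque records the area cleared by repeated rounds of invasion, replication, egress and local spread. Small plaques mean that this cycle has become less productive, and even a modest defect per round can compound over seven days.

Shield-1 at 3 µM might itself slow the parasites or alter the monolayer, and extra tagged actin might be harmful whatever its sequence. Either effect would need to be large to explain the result, yet the wild-type line receives the same drug, accumulates a similar amount of fusion protein and forms normal plaques. Likewise, an insertion defect or a poorly growing clone should show up in the mutant wells given dimethyl sulfoxide. If the substitutions were harmless, all six conditions would look alike.

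A more substantial limit is that plaques do not report filament stability. A mutant actin could interfere by altering its interactions with myosin or regulatory proteins and give the same picture. Stabilisation is the natural explanation for substitutions chosen for that property, but it needs separate evidence within the parasite.

The supported conclusion is that expressing G200S or G200S/K270M actin at about half the native level impairs the lytic cycle, despite the presence of normal actin. G200S is sufficient, and no additional contribution from K270M is established. The result fits a requirement for short, unstable filaments but does not identify the affected step. Gliding, invasion, replication and egress assays would locate it, while filament imaging or sedimentation would test the mechanism.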